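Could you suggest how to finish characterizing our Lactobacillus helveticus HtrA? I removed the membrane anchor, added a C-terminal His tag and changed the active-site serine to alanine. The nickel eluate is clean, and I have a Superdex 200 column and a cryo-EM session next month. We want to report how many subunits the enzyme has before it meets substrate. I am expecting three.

The customary route is to size the inactive protein and image its largest peak, but the alanine substitution can itself turn a monomeric HtrA into a mostly hexameric preparation. Refolding away bound peptides would leave that substitution in place. Evidence for the effect is limited to one enzyme, so test yours directly.

1. Put the serine back, keeping the tag and boundaries unchanged. This matters most.
2. Purify both versions natively and save every peak. The active one may well survive.
3. Check that the wild type is full length on a gel and digests β-casein at 37°C, with each protein at 10 µM.
4. Compare both on your calibrated column at 10, 50 and 200 µM and from pH 6 to 9, reinjecting separated peaks.
5. Divide apparent mass by sequence mass, using light scattering for doubtful values.

Report the substrate-free wild type's state, and call any assembly unique to the variant mutant-associated. Do not insist on three subunits, since healthy Gram-positive ectodomains can be monomers. Cryo-EM would largely miss those, so save it for the architecture of larger species.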